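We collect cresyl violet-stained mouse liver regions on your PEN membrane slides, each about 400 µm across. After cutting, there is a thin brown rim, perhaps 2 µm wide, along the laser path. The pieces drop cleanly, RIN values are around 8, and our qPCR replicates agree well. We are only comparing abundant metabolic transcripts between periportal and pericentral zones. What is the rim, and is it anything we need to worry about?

The rim is almost certainly a narrow band of tissue and PEN membrane scorched by the cutting laser. It is a normal feature of the cut and nothing to worry about.

RNA within that band is probably damaged, but a 2 µm rim on a piece 400 µm across is only about 2% of its area. Both zones are cut the same way, so this should not bias your comparison, and your RIN values and consistent replicates show that the material is in good condition.

Keep your current settings and carry on collecting. The rim would only deserve attention if it widened noticeably or you moved to single cells, where the edge is a much larger share of the sample. In that case, refocus the laser and use the lowest power that cuts cleanly.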